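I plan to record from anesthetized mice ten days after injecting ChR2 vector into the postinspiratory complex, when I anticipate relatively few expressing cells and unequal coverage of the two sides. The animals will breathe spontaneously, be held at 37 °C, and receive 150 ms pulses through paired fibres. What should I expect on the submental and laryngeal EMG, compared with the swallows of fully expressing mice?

You will be triggering an all-or-none act through an incomplete set of neurons. It is natural to assume that the act will either appear whole or drop out, but all-or-none describes the finished program. Input that fails to launch it properly may still excite the muscles that it uses.

At ten days, your few expressing cells may do this, perhaps by only partly engaging the swallow generator. Two active channels could then persuade you that expression is already adequate. Filing the same traces under laryngeal activation would also be a mistake, because their abnormality would disappear from the record.

So don't count on a silent submental channel. Some mice may show laryngeal activity alone, but with sparse, uneven expression you should also expect both groups to fire with their peaks reversed, the larynx leading. These bursts fit inside the pulse and get longer when it does. The prediction rests on few animals, and no cell count tells you which mouse will do it.

Replace the single 150 ms setting with five durations from 40 to 200 ms, spread over the breathing cycle, and collect water swallows first. Genuine light-evoked swallows can have only half the submental amplitude of those, so judge by timing: the submental peak leads, activity survives the end of a short pulse, and duration stays constant. Score the reversed, pulse-bound events as atypical mixed responses, and keep them out of your swallow count.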